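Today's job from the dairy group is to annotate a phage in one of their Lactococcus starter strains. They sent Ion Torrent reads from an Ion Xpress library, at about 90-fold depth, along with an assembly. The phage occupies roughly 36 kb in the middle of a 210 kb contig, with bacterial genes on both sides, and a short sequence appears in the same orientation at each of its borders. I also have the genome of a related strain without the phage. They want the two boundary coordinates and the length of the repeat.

A phage, a direct repeat and this library kit make me stop to ask what evidence will define the ends. With linear DNA from virions, the ends are often inferred from where reads pile up and coverage steps down. If the library underrepresents the tips of the molecule, both signals move inward, sometimes by roughly 75 bp. Those calls stay approximate until run-off Sanger sequencing settles them.

This phage, however, has bacterial genes on both sides. It is an integrated prophage, and its boundaries are internal junctions in a chromosome. There is no molecular tip at either junction for the library to lose. Fragments cross these positions as they cross any others, so I can read the boundaries from the sequence itself. Ordinary prophage annotation will do.

1. I will map the reads back to the contig and check that reads on both strands span each border, with unique sequence on either side of the repeat.
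2. I will align the two bacterial flanks to the related strain to locate the empty integration site.
3. I will align the left junction, the right junction and the empty site. The stretch shared at the crossover is the attachment core, which should account for the short repeat.
4. I will inspect the base calls in both copies, especially any homopolymers, as I would for any Ion Torrent consensus.
5. I will record the first and last base of each copy, annotate them as the attL and attR cores, and calculate the length as last position minus first position plus one.
6. I will give the prophage coordinates and state that my interval includes one copy of the core.

Provided those routine checks pass, the dairy group gets exact coordinates and an exact repeat length. There is no reason to allow for extra terminal sequence or to request virion DNA.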